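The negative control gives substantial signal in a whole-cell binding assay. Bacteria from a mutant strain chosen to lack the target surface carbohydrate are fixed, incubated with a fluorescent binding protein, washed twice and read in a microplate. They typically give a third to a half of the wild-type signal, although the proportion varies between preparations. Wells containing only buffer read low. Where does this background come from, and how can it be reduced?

My best bet is that the protein is sticking nonspecifically to the fixed cells, or entering those that fixation has made permeable. Variable damage would explain the differences between preparations. Low buffer wells only clear the buffer and plate, since they contain neither cells nor probe.

These are the causes I would consider, in order:

- Nonspecific binding usually improves with less probe and better blocking. Try a twofold dilution series, block with 1% BSA, and wash three or four times with 0.05% Tween 20. Avoid milk and serum, whose glycans can compete.
- Fixation can expose internal sites and add autofluorescence, especially with glutaraldehyde. Stain live cells, or use 1 to 2% formaldehyde for 15 minutes and quench with glycine.
- Probe can aggregate and pellet with the cells, or adsorb to plastic. Spin the stock at top speed for ten minutes and move washed cells to a fresh black plate for reading.
- The mutant may retain a real ligand, either residual target or a related glycan exposed by its loss. Check the genotype and try an independent mutant or a more selective probe. Deleting a gene that supplies the sugar precursor, such as galU in E. coli, can be leaky and may leave some target on the surface. If yours is that kind, compare it in this assay with a deletion of the transferase that attaches the sugar, and check for residual carbohydrate on a gel or blot.

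One plate should separate these. Run both strains, live and fixed, with no probe, with probe, and with probe preincubated with a competing sugar (typically 100 to 200 mM for a lectin) or the purified polysaccharide. Also take probe without cells through the whole procedure.

Signal without probe is autofluorescence, while signal without cells is carryover or aggregation. Mutant signal that the competitor removes is real carbohydrate binding, and signal that resists it is probably sticking, provided the competitor works on the wild type.

Harvest at the same growth phase and normalise to OD after the final wash, because surface mutants often pellet differently. If background persists, look under the microscope or use flow cytometry. A few intensely bright damaged cells or clumps can dominate a well's average, and cytometry lets you gate them out.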